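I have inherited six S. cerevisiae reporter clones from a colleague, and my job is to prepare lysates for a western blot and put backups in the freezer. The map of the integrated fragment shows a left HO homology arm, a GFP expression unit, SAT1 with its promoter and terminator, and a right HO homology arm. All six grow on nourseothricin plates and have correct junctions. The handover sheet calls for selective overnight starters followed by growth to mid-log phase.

Seeing SAT1 makes me pause, because I know it from the flipper cassette. When that cassette sits in S. cerevisiae with the Candida albicans MAL2 promoter driving FLP, the cells do badly in liquid nourseothricin. The suspected cause is unwanted recombinase expression that cuts the marker out. For such a strain I would collect cells from YPD plates containing 10 or 75 µg/mL drug.

Reading this map from arm to arm, though, I find only the reporter and the resistance gene. There is no FLP, no MAL2 promoter and no pair of FRT sites. This insert cannot flip itself out, and sharing a resistance gene with the flipper is no reason to change the protocol.

I will follow the sheet. Tonight I will put one colony of each clone into YPD with our established selective dose and shake it at 30 °C, alongside the parent as a drug control. Tomorrow I will freeze aliquots in 15% glycerol, dilute the starters to an OD600 of about 0.2, and harvest at about 0.8 for lysis.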